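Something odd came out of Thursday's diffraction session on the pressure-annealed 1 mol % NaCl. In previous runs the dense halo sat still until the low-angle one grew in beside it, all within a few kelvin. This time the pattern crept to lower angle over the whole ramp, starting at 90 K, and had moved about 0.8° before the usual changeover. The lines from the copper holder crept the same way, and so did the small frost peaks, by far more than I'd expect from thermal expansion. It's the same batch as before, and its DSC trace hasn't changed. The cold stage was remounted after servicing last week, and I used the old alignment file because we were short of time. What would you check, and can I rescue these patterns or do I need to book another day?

Your stage almost certainly moved during warming, since the copper and frost shifted too. The old alignment alone would give a constant offset, so check for loose mounts, missing spacers or a tugging transfer line. In reflection, 0.8° in 2θ implies a millimeter or two of height change.

You can probably rescue the positions. Fit the displacement in each frame from the copper lines, allowing for thermal expansion, and apply the correction, which scales as cos θ in Bragg-Brentano geometry. If the frost peaks then fall into place and the dense halo stays still, keep the data, but treat intensities cautiously.

Rebook only if drift remains or you need accurate phase fractions. Before the next sample, tighten, realign cold and run a ramp with silicon powder.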